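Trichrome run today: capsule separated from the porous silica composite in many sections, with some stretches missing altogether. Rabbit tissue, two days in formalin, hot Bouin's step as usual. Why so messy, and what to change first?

The hot Bouin's is the likeliest culprit. Hot acid loosens sections, and the porous silica gives little grip on the glass while the collagen beside it swells and shrinks. First switch to Bouin's overnight at room temperature, which mordants well and is gentler. Two days in formalin should be adequate unless the pieces were much thicker than 4 to 5 mm.

Weak adhesion comes next. Use fresh charged slides with no additives in the water bath, drain well, dry overnight at 37 °C, and bake for an hour at 58 to 60 °C. Wash out the yellow in changes of still water, since a running tap can strip loosened capsule.

The interface may also be tearing at the microtome. Compare an unstained section and an H&E from the same block, then check a trichrome slide just after Bouin's. If the gaps are there before staining, use a fresh blade, chill the block, cut slowly and shorten flotation at about 40 °C. A soft or sunken block face suggests poor infiltration, which needs reprocessing with longer wax steps under vacuum.

If sections still lift, try tape transfer, or use picrosirius red, which shows capsule collagen without Bouin's. Avoid measuring capsule thickness on today's torn stretches, and don't score the gaps as poor integration.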